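The HIV envelope has three copies of the subunit gp120. Used alone as bait, gp120 often leaves behind plasma antibodies against one of its own sugar sites, possibly because they prefer the complete assembly or different sugars.

Similarly, a two-motif protein fragment purified in denaturant can keep its strong grip on a partner while largely losing its weak one, possibly through lost local folding. Both preparations depart from the native state, and conceal some interactions while preserving others.

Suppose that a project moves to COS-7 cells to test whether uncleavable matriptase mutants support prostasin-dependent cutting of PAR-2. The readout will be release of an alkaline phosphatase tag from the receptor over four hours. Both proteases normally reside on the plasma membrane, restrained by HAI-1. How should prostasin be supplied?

Any partner taken off its usual surface may lose the positioning that weak interactions need. Soluble prostasin, like lone gp120 or the denatured fragment, could pass its control and still make cleavage seem necessary. In HEK293 cells it stimulates wildtype but misses zymogen-locked R614Q, which signals comparably with coexpressed prostasin, probably thanks to anchorage. Suspect the same in COS-7 cells.

1. Cotransfect full-length, active prostasin with its anchoring signal intact, starting at 100 ng per well of a 24-well plate. Keep HAI-1 constant.
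2. Repeat each variant with inactive S238A prostasin and with empty vector.
3. Require prostasin-dependent release with R614Q before scoring other mutants, since wildtype may release the tag unaided.
4. Retest by cotransfection any negative obtained with soluble protein.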